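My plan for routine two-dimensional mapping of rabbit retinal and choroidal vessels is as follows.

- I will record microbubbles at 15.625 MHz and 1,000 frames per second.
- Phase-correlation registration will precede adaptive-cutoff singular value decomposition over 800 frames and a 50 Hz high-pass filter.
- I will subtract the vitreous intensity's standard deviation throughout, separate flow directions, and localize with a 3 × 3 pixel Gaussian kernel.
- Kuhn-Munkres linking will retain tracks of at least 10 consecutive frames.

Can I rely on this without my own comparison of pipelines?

Implement the whole sequence exactly as you have written it. In the rabbit eye, at this frequency and frame rate, it gives low background and distinct retinal and choroidal vessels, so you don't need to compare pipelines first. Its advantage belongs to the complete package. It differs from PALA in localizer and clutter cutoff as well as denoising, so adding one or two of these steps to a PALA script would not be the same method.

Your outline has no per-frame detection cap, and you shouldn't carry one over from older code. PALA capped at 200 erases rabbit retinal vessels even though that number looks generous beside the expected bubble count. Simply uncapping PALA reveals them, but leaves too many false localizations to quantify.

Should a layer ever be missing under software that imposes a cap, rerun those data with only the cap lifted, log the counts, and look for coherent vessels above the vitreous background before blaming the animal. For the work you describe, go ahead as planned.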